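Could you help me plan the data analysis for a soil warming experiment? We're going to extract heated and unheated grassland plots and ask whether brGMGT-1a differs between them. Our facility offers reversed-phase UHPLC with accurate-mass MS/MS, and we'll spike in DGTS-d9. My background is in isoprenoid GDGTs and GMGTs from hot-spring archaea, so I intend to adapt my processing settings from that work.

Start your search in the minute after brGDGT-1a, and let fragment spectra decide which peaks count. Your archaeal settings expect a bridged lipid a few minutes before its unbridged form, but brGMGT-1a can come afterwards. With marine particles on one reversed-phase method, it shows a split peak lagging by about 0.4 and 0.7 minutes. Whether soil extracts on your column do likewise is unknown, so include the whole run in your search.

1. Set mass windows to about 3 ppm and mark brGDGT-1a at m/z 1022.010.

2. Collect candidates at m/z 1019.994, beginning immediately after that mark.

3. Match their MS/MS against published spectra. Reject any that fit brGDGT-1b, a single-ring compound that accurate mass cannot tell from your target. Should none fit brGMGT-1a clearly, inject an extract known to contain it before concluding that your soils lack it.

4. Set your window from the accepted peaks, and integrate both sections of a split peak if each matches.

5. Normalise the areas to DGTS-d9, and compare brGMGT-1a per gram of dry soil between the heated and unheated plots.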